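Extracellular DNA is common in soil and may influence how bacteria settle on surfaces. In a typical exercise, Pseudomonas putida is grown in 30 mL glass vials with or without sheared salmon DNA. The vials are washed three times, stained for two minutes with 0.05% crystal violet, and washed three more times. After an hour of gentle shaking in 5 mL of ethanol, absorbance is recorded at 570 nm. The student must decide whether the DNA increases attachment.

The comparison requires a second elution. Biofilms formed with short DNA fragments can retain more dye after ethanol treatment than controls do, so closely matching readings may conceal greater staining. The evidence for this is narrow, and each system should be checked directly.

Drain the vials and examine them against white card. Add 5 mL of 10% (v/v) acetic acid to every vial, whether visibly stained or not. Elute for one hour and measure at 570 nm against the acid. Where color persists, repeat for the entire set.

Using standards prepared in the corresponding solvent, and uninoculated blanks with and without DNA, convert each reading:

Dye mass = blank-corrected absorbance × dilution factor × volume / standard-curve slope.

Present both fractions, and base the conclusion on the difference in summed masses and its confidence interval. A ratio between acid fractions describes only leftover dye and must not be quoted as the change in attachment. Crystal violet also stains DNA and other matrix material, so claims about cell numbers need an independent measurement.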